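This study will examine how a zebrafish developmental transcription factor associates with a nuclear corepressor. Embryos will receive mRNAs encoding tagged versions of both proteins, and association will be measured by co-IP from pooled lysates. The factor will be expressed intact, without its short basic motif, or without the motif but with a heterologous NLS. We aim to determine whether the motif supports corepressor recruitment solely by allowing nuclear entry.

Rationale. Recovery of co-IP by the heterologous NLS will not be accepted as proof of an import-only function. When tagged Arabidopsis VIN3 and VAL1 are overexpressed in human HEK293T cells, such recovery occurs even though a single motif substitution can abolish most or all co-IP and leave the protein nuclear. Whether this extends to zebrafish proteins is unknown, so our primary comparison will be between wild type and point mutants with no added NLS.

Constructs. We will alter only position three of the four-residue classical NLS core, because it contributes least to importin binding. One mutant will carry alanine. If a nuclear paralog recruits the corepressor poorly, a second will carry the third residue of that paralog's NLS.

Eligibility. Mutants will be imaged in sibling embryos at the stage used for lysis. Only well-expressed nuclear mutants will enter the primary comparison, and a cytoplasmic mutant will be replaced by a different substitution.

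Measurement. Each replicate will include wild type, the point mutants, the deletion, the rescued deletion and a tag-only sample, with matched inputs. Corepressor recovery above the tag-only background will be normalized to captured factor and expressed relative to wild type.

Interpretation. Loss of co-IP in an eligible mutant will mean that nuclear entry alone does not explain recruitment, regardless of the rescue result. Preserved co-IP will be reported as leaving the binding question unanswered, since the same basic residues might support both transport and association.

Follow-up. A loss will not be described as evidence of direct contact, because bridging by importins remains an untested alternative. It will trigger binding assays on the purified variants and corepressor, with importins either supplied or omitted. Failure of wild type to bind under both conditions will be scored as inconclusive, and dependence on importins as support for bridging. We will propose a distinct binding role only if the embryo co-IP pattern is reproduced with importins omitted.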